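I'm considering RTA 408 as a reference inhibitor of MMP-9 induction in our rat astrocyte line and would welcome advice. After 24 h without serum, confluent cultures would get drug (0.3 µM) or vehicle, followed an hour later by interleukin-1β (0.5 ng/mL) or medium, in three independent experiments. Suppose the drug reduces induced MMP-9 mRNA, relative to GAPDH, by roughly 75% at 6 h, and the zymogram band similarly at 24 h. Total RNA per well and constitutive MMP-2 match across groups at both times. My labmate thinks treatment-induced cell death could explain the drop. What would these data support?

Consider what the astrocytes go through. After a day without serum, a confluent monolayer is quiet but generally still healthy. RTA 408 then enters and modifies reactive cysteines, notably on Keap1, so Nrf2 begins to accumulate, and it may also dampen NF-κB signalling. An hour later, a modest dose of interleukin-1β activates NF-κB and MAP kinases within minutes, which normally makes astrocytes reactive without killing them. MMP-9 transcript builds over the next few hours, and the enzyme collects in the medium overnight.

Your labmate's concern is reasonable, because this class of drug can be toxic at higher concentrations and there is no serum protein to bind it. However, to explain a 75% drop, roughly three quarters of the cells would have to die or stop producing. Dying cells detach and lose their RNA, yet total RNA per well is unchanged at both times. Simple cell loss would also remove GAPDH along with MMP-9, leaving their ratio intact. Cells could be attached but already doomed at 6 h, but that should show as lost RNA by 24 h.

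They might instead be alive but too stressed to make and export protein. In that case MMP-2, which uses the same secretory route and accumulates in the same medium, should fall too, and it does not. A little death could escape these measures, but nothing near the amount required. The cells appear to be present and secreting normally when you sample them.

These data would support RTA 408 inhibiting the induction of MMP-9 by interleukin-1β, by about 75%, at the level of mRNA and consequently of secreted enzyme. Cell death is not a credible explanation for the drop. They would not identify the pathway responsible, but you don't need that to use it as a reference inhibitor at 0.3 µM with this schedule.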